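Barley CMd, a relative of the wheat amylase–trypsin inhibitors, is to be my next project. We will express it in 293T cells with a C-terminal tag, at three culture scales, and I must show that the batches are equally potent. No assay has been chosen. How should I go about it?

The only guide to function so far is a family name earned by grain extracts, whereas I will have one recombinant chain. Such a chain can lack the extract's activities, perhaps because its partners are gone or the host processes it differently. If that applies to CMd, an amylase or trypsin assay would give three matching zeros and conceal any difference between batches.

For barley this is only a suspicion, but wheat gives good grounds. CM3 from human cells and 0.19, CM1 and CM3 from Pichia inhibit neither enzyme. Human-cell CM3 does inhibit α-glucosidase, on limited evidence that may not extend to CMd. I will first look for results on CMd from this host. Failing that, I will titrate one fresh batch against all three enzymes, each with a known inhibitor and a mock purification, and compare batch IC50s only on a target that responds dose-dependently.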